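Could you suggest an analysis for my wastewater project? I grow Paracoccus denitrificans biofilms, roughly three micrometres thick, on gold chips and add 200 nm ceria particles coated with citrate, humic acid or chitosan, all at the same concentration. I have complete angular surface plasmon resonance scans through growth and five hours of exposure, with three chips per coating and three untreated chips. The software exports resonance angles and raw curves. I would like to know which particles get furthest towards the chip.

Export the raw curves, because your most useful number is the reflectivity at the bottom of the dip.

The sensor sees only the lowest 300–400 nm of your film. Particles arriving there push the angle up, while loosening pulls it down. The net movement can be downward for something like eight hours for penetrating and excluded particles alike, so your five-hour angle table could hide a successful coating. Scattering by ceria near the gold can make the dip shallower well before the angle recovers.

First, fit a small window around each minimum to get its reflectivity R and angle θ. Turn off any option that stretches each scan to a common range.

Next, inspect the growth records. Expect θ to climb and R to show a temporary bump of a few hundredths. Both should have settled before you added particles, so flag chips where they had not.

Then calculate R(t) − R(t₀) and θ(t) − θ(t₀), with t₀ the moment of addition. Subtract the untreated averages and plot these corrected changes, ΔR and Δθ, over time.

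Put first the coating whose ΔR rises soonest and furthest and stays up. Call it a tie if differences lie within chip-to-chip variation. Also plot ΔR vertically against Δθ. Look for upward travel, whatever the slope, since weak interaction gives a roughly horizontal path.

Don't spend time following the waveguide feature beside the total internal reflection edge. It can be barely visible and get lost as the edge rounds, which also happens through ordinary maturation.

Finally, verify the ranking, because evidence across organisms and particles is thin. Repeat for 24–48 hours to see whether θ eventually passes its starting value. Try a Fresnel model with separate basal and bulk layers, looking for a higher basal imaginary index, though patchy films will fit badly. Take confocal stacks too, since particles can raise R by rearranging the film.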